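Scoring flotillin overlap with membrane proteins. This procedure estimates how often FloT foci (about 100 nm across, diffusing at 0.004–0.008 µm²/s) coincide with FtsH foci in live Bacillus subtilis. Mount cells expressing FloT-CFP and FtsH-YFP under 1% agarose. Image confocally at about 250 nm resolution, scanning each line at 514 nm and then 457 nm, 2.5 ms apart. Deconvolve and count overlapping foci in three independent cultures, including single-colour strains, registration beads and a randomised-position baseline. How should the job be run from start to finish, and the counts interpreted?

Run the sequential scan as described, and interpret overlap above the randomised baseline as colocalisation at about 250 nm resolution. Check bleed-through with the single-colour strains, align channels with the beads, then image, deconvolve and segment all cultures identically. Report the fraction of FloT foci overlapping FtsH per culture, alongside the value for positions randomised within the membrane.

Movement between channels is too small to hide real overlap. In 2.5 ms, a focus travels roughly 6–9 nm (the square root of 4Dt), far below its diameter and the resolution. Excess overlap therefore indicates shared membrane regions, though not necessarily binding, while baseline overlap indicates no detectable preferential association.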